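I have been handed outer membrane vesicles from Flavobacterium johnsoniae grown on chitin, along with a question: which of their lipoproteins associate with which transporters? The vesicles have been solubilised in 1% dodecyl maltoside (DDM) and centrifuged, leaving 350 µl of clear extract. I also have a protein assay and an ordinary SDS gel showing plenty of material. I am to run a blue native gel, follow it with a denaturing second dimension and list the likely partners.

I will be calling partners from spots that line up vertically, so everything depends on a sharp first dimension. Does a clear extract promise that? It does not. Vesicle extracts can smear badly enough to hide abundant complexes, possibly because they carry so much lipid. Solubilised lipid stays in the supernatant, and I doubt that another spin or a desalting column would shift it. I should wash the extract on an ultrafilter before it meets any dye.

I will keep everything cold and reserve 50 µl untreated. To the other 300 µl I will add 2.7 ml of native sample buffer containing 0.5% DDM, then concentrate it back to 300 µl on regenerated cellulose with a 100 kDa cutoff. I must not borrow a tighter filter, because it would accumulate the DDM micelles, which are around 70 kDa. Short spins at about 3,000 × g, with gentle mixing between them, are my starting point, and I will keep the filtrate.

Half of the washed material can have a second tenfold wash, this time in 0.1% DDM. Then I will reassay the protein. Coomassie G-250 goes in just before loading, at about a quarter of the detergent concentration, which means 0.5 µl of 5% dye for 20 µl in nominally 0.5% DDM.

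The support for washing is qualitative and the lipid explanation is unproven, so I will run equal protein after zero, one and two washes and adopt the least treatment that gives compact, aligned spots. I need to check the filtrate for small lipoproteins and the gels for new subcomplexes, which would suggest dissociation. Masses read from soluble markers will only be approximate.

If the smear survives, or my transporters are scarce, I will fractionate on a glycerol gradient containing detergent and run the richest fractions.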